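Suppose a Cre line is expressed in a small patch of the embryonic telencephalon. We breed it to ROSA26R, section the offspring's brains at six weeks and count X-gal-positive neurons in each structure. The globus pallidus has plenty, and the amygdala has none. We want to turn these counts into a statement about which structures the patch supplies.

A descendant is counted only if it inherits a recombined reporter and expresses it detectably. Thus, expected count = N × r × e, where N counts descendants, r is the fraction recombined, and e is the detectable fraction of those. Zero could reflect any factor.

Test r first through Cre timing and efficiency, since e is high for most adult forebrain neurons. If absence matters, probe e using matched Tau-lox-STOP-lox-mGFP-IRES-nLacZ brains, which show neurons without progenitors. Check this yourself, because labs disagree: ROSA26R's apparent misses in Fgf8-CreER and Fgf17-CreER lineages are unexplained and qualitative, supplying no numerical correction.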